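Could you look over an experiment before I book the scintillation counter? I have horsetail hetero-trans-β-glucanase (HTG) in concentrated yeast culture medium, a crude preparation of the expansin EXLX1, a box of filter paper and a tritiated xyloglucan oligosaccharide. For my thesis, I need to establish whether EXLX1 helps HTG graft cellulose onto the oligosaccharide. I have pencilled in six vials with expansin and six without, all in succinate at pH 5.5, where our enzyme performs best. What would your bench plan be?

Those twelve vials could lead you to write that EXLX1 does nothing when it really does help. Its effect can vanish at HTG's optimum, while being strongest around pH 4.5 and moderate at 6–6.8. Extra replicates at 5.5 cannot reveal that, so vary pH from the start.

1. Plan reactions at pH 4.5, 5.5, 6.0 and 6.8, with and without EXLX1, in triplicate or more. Put an electrode in scaled-up mock mixtures, since your protein stocks can shift the pH.
2. Include plain paper and paper pretreated with 6 M NaOH and washed. HTG is much more active on the pretreated kind.
3. Run a pilot out to 24 hours at 22°C. Select an enzyme dose and duration that give linear incorporation at all four pH values.
4. Wet 20 mg of paper with 20 µL containing 0.4 µg EXLX1 or matched buffer. Add 10 µL containing HTG, 1 kBq acceptor, 0.45 M sodium succinate and 0.1% bovine serum albumin (BSA). Incubate as chosen, alongside inactivated-enzyme blanks.
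5. Stop with formic acid. Strip noncovalently bound label in 6 M NaOH for 12 hours at 20°C, then one hour at 100°C, wearing face protection and using alkali-resistant vessels. Rinse overnight in running water, dry and count.
6. Subtract the blanks. Give both the ratio and the difference of rates at each pH, because a small baseline exaggerates ratios.
7. At a pH that responds, confirm that stimulation rises across 0, 0.4 and 0.8 µg EXLX1, and that EXLX1 alone makes no product. The effect should survive 16.7 mg/mL BSA, which argues against mere blocking of enzyme adsorption. It should disappear when soluble xyloglucan replaces the paper.

The expected pattern has only slender in-vitro support from unpurified proteins, so let your own scan identify the responsive pH. Your thesis should not extend the result to living walls.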